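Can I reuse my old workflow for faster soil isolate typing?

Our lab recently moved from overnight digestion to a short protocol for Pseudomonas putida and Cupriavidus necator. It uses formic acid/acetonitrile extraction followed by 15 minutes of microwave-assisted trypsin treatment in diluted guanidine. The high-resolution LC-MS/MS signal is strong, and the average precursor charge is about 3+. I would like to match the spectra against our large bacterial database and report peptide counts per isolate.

In a digest this fast, peptides with several missed cleavages can outnumber the well-cut ones, and an average charge of 3+ does not rule that out. An overnight workflow generally permits two missed sites. It cannot report anything beyond that, so its own digestion statistics will falsely reassure you.

The change that matters most is permitting five. For preparations like yours, that usually multiplies peptide counts by two to three at 1% FDR, even after the penalty for a larger search space. Lift the mass limit to roughly 6,000 Da too, along with peptide length and charge.

Before searching, convert each fragmented precursor to neutral mass with M = z × (m/z − 1.0073), and overlay the histogram on one from an old overnight run. Look for a marked shift past 3,000 Da, and inspect a few heavy isotope envelopes, since their charges are more easily misassigned.

The benefit is not well established across species or search engines. Measure yours by varying only the missed-cleavage setting from two through five, or further if gains continue. Apply the lowest setting that captures nearly everything to all short-protocol samples.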